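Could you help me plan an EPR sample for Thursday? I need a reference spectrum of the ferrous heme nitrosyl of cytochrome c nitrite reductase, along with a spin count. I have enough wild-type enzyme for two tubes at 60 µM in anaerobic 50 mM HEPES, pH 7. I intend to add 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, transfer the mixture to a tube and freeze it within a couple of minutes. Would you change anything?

Your plan is suitable as written. A preparation with so little reductant runs into trouble when the nitrosyl builds slowly and sheds NO while turnover uses up the dye. Some active-site variants behave that way, and they need excess NO donor and an hour or more of incubation. You have the wild type, which forms a stable nitrosyl within seconds, so you need neither.

1. Combine the enzyme, nitrite and reduced dye anaerobically at your stated concentrations.
2. Load the tube, cap it and freeze it promptly, keeping oxygen out throughout.
3. Record the spectrum near 100 K, where the enzyme's other hemes relax too fast to contribute.
4. Confirm that the signal grows with the square root of microwave power, which shows that you are below saturation.
5. Run a Cu-EDTA standard under matching, nonsaturating conditions. Divide the sample's double integral by the standard's and multiply by the standard's concentration to estimate the spin concentration.

Divide that value by 60 µM for spins per enzyme, and use the remaining protein for a duplicate.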